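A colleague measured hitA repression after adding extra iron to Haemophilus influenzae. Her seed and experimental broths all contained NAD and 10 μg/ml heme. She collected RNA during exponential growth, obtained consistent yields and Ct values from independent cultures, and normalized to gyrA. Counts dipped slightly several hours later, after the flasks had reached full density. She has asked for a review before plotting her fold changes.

Her analysis can proceed. A late dip casts doubt on earlier RNA when cells are being starved of heme, since transcripts can become erratic before counts fall. Such cultures need their seed corrected, starting at about 2 μg/ml heme. Hers had ample heme throughout, and the dip came in stationary phase, long after a reproducible harvest. She should keep her seed conditions and plot 2^(−ΔΔCt), taking ΔCt as hitA minus gyrA Ct and ΔΔCt as iron-treated minus untreated ΔCt.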